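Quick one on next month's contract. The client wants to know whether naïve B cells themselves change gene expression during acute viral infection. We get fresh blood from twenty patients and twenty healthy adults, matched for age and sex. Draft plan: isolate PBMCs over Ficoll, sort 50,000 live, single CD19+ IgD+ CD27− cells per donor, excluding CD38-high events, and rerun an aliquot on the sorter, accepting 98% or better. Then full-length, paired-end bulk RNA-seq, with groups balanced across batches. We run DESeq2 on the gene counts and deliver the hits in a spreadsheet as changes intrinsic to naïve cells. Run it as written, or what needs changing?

Twenty matched donors per group, balanced batches and DESeq2 make a sound comparison, and 50,000 cells is ample. Ficoll and sorting can induce stress genes, but both groups receive the same handling of fresh blood. An interferon response would be no artefact either, since naïve cells responding to circulating cytokines are themselves changing expression.

The vulnerable claim is the word intrinsic. Acute viral infection can greatly expand plasmablasts, each carrying many times the RNA of a resting B cell. The IgD, CD27 and CD38 gates should remove nearly all of them, but 98% purity counts cells, and even a fraction of a percent could contribute convincing patient-specific hits. Antigen-experienced cells that retain IgD and lack CD27 can also expand, and these sit inside the gate, though findings on how many it holds are mixed, with some sorted naïve cells looking largely clean. Rerunning an aliquot with the same markers would call them pure. Either route risks turning a change in composition into apparent regulation, and more donors would only strengthen the false signal.

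A higher purity threshold would not resolve cells that satisfy the gate. However, the planned full-length, paired-end reads contain independent evidence that a gene count table largely discards. Truly naïve cells express essentially unmutated IgM and IgD receptors. Mutated variable regions or productive switched transcripts would expose experienced cells, weighted by their immunoglobulin RNA, without further blood or sequencing. This cannot exclude recently activated cells with germline receptors, but those are much closer to the response the client is asking about.

Keep the bench plan, but add one analysis before delivery. Reconstruct immunoglobulin heavy chains from each donor's reads and compare mutation and class-switch fractions between groups. Describe hits as intrinsic only if patient libraries look as naïve as controls; where they do not, adjust for those fractions and mark the hits that weaken as possibly compositional. Contamination is unproven, but plausible enough that I would not sign off on sorter purity alone.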